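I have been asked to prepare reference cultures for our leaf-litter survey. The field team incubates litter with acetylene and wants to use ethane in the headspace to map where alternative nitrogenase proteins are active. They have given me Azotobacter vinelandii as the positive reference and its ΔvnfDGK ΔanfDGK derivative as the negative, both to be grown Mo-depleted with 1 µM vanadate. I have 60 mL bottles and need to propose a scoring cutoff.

My first question is what the supposed negative still contains. It has nifDK and the genes for making FeV-co. In this medium it accumulates NifDK, plausibly loaded with that cofactor, and can match its parent in both ethylene output and ethane fraction, about 0.6%. I should therefore plan for two references that no cutoff can separate. Cell-free bottles will have to supply my background.

I will prepare the cultures as follows.

1. I will scavenge Mo from the medium with Mo-starved cells for an hour, then centrifuge, filter and store it in polypropylene. Clean glassware alone leaves too much.
2. I will passage each strain at least three times with ammonium and without added Mo, then wash and derepress at OD600 0.3 for about eight hours.
3. I will calibrate both for roughly 1.6 nmol/min/mL at OD600 1. Headspace ppm is about 25 × rate × OD600 × culture mL × minutes / headspace mL. Ten mL at OD600 0.5 for 60 minutes under 50 mL predicts 240 ppm ethylene and around 1.4 ppm ethane. The supporting evidence is slim, so I need a pilot.
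4. I will inject 50 µL for ethylene and 500 µL for ethane, using Porapak N at 60°C. I must be able to see 0.3% ethane, about 0.7 ppm. Demanding 2–3% would reject even my positive.
5. I will add Mo-replete cultures as active references without detectable ethane, and ΔnifDK as a reference for activity without NifDK. PCR and blots for NifDK, VnfK and VnfG will check what each strain contains.
6. I will request cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. Multiplying by 0.2 nmol/min per pmol gives a rate of only about 0.14 from residual Mo.

I cannot claim FeV-co insertion without a vanadium-free control and analysis of purified NifDK, and I do not know whether litter organisms behave this way. I will advise the team to label their map as ethane production. Naming the proteins or quantifying N2 fixation will take independent measurements.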